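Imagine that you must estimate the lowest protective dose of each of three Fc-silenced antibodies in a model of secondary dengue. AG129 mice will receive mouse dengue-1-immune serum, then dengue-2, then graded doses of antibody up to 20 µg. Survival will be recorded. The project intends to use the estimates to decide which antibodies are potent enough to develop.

Question 1. If an antibody fails even at the top dose, what can you conclude?

You can conclude only that no tested dose protected against that serum at that volume. In such mice, some silenced antibodies fail with one mouse serum although they protect with serum from a human source. A minimum protective dose therefore describes an antibody under a particular challenge. Treating it as a fixed property could end work on a useful candidate.

Question 2. What should you do before committing animals to full dose ranges?

Titrate the mouse serum and two or three human sera, preferably all against dengue-1, on K562 cells. Use each at its most enhancing dilution, at three times that concentration and at one third of it.

Mix serum with virus at MOI 0.1 for 30–45 minutes at 37°C, then add candidate at 1,000 ng/mL for an equal period. Set up a strong antibody and a nonbinding control in parallel. Apply the mixtures to cells, wash at 2 hours and read at 48 hours.

Divide infection with antibody by infection with serum alone. A ratio under about 0.5 is a preliminary sign of protection against that serum. Retain a candidate that achieves it in any condition where the nonbinder does not. Move one down the queue if it misses everywhere while the strong antibody succeeds. Let both suppression and neutralization set the order of testing.

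Question 3. How should the doses be estimated and used?

Define the required survival in advance. Run separate dose ranges against mouse and human serum, with nonimmune-serum and nonbinding-antibody groups, and report the lowest dose meeting the requirement for each. Do not average the two or quote only the smaller, since nobody yet knows which serum better reflects patients. Develop antibodies that protect at a practical dose against both, and hold back for later consideration those that do so against just one.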